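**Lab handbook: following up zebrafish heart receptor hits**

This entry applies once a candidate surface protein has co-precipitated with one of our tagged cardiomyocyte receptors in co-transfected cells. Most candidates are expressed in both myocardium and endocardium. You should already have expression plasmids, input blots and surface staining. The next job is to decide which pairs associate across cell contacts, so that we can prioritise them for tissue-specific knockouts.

1. Make HA and V5 versions of the candidate, tagged cytoplasmically, so that its source is traceable.
2. Prepare receptor-only and receptor-plus-HA-candidate cells. A receptor may capture a neighbour's candidate only when its own cell carries some, so receptor-only cells can be consistently, misleadingly negative.
3. Co-culture each with V5-candidate cells. Run both, because nobody knows how common this requirement is.
4. Precipitate the receptor and score V5 per recovered receptor, since only V5 must come from neighbours.
5. Require a clean receptor-free control and signal above empty-vector neighbours and pooled separate lysates, to exclude sticking, cross-reactivity and binding after lysis.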